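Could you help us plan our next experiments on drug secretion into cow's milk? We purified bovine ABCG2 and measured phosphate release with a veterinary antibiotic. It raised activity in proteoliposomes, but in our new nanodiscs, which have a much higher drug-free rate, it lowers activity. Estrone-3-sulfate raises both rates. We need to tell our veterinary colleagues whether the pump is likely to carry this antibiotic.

Data like yours arise because the measured rate blends two cycles: v = (1 − f) × v_empty + f × v_loaded, where f is the share of pumps cycling with drug. A loaded cycle can outpace the slow empty cycle in liposomes yet trail the fast one in discs, probably because the drug delays closure of the nucleotide-binding domains. Your antibiotic could therefore be cargo in both. The estrone-3-sulfate response shows that the discs still have room to accelerate.

1. Titrate the antibiotic in both systems at 37 °C with 2 mM ATP and 10 mM MgCl₂. Include vehicle, estrone-3-sulfate and Ko143 controls on each preparation.
2. Plot absolute rates together. The lowered disc rate may still exceed the raised liposome rate.
3. Confirm the directions in a new reconstitution, because the evidence for this behavior is limited and concerns the human protein.
4. Measure antibiotic uptake into proteoliposomes with and without ATP, and check that Ko143 blocks it.

Base your answer to the veterinarians on that uptake measurement.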